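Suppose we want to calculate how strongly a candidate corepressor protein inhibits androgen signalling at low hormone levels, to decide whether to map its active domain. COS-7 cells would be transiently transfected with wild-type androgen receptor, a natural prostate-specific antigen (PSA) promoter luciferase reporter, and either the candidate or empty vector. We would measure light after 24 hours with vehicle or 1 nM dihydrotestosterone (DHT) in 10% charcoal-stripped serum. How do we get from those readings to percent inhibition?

Start with what produces a reading.

1. Hormone binds receptor. For simple equilibrium binding, occupancy is d/(Kd + d), where d is free hormone concentration and Kd is the dissociation constant. With Kd below 1 nM, occupancy changes less than twofold between 1 and 10 nM, which makes 1 nM look sufficient.

2. The instrument measures reporter output, which has its own curve. Describe it as S = B + A × d^n/(K^n + d^n), where B is background, A is the maximum added signal, K is the half-maximal dose and n is the steepness. K need not equal Kd, and n need not be one.

3. When the curve is steep and d lies well below K, S is nearly B. In COS-7 cells under these conditions, the PSA reporter sits near background at 1 nM and is strongly induced at 10 nM. Reasoning from occupancy can overstate induction by a factor of ten or more.

4. Define the hormone response as R = S − B, using each group's own vehicle wells. Percent inhibition is then 100 × (1 − R with candidate / R with empty vector).

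5. If the empty-vector response is near zero, noise dominates that ratio, and even a powerful corepressor has almost nothing to remove. We therefore need a reporter with a large response at 1 nM. GRE2-TATA-Luc, which contains two hormone response elements, supplies roughly 25-fold induction there in this system.

6. These curves differ from one laboratory to another, so measure the denominator first. Run both reporters with empty vector at vehicle and 0.1, 1 and 10 nM DHT, and compare their backgrounds and responses.

7. Once GRE2-TATA-Luc shows a response well above replicate scatter at 1 nM, use it to test the candidate and apply the formula in step 4. If inhibition is reproducible and receptor protein levels are comparable, proceed to domain mapping.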